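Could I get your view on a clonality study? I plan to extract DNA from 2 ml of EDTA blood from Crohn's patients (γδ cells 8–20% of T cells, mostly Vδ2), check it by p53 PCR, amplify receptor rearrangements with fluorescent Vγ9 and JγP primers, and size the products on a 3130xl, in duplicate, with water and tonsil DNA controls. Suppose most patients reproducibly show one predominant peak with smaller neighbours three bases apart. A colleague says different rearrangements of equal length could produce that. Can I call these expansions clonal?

The sizing tells me only how long each product is, so I need to ask how often unrelated cells would give the same length. Across a diverse repertoire, junctional trimming and nucleotide addition spread the lengths widely enough that a single towering peak is hard to produce by coincidence. My question is whether this particular rearrangement has that spread.

It does not. Most blood Vδ2 cells use Vγ9 joined to JγP, and their recognition of phosphoantigens tightly constrains the length of the γ chain CDR3. There is also a canonical junction that forms without added nucleotides, arises independently in many cells and is shared between people. Many other junctions have the same length, and identical γ chains can pair with different δ chains. I would therefore expect a healthy, polyclonal Vγ9Vδ2 population to give one predominant peak with smaller in-frame neighbours three bases apart. The effect is large enough to explain the whole pattern, especially in samples rich in Vδ2 cells.

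I also wonder about a false peak from sampling too few templates, but these cells should be plentiful in your blood samples, and concordant duplicates argue against it. Unfortunately, a biological length restriction reproduces just as well as a clone. The p53 and water controls establish only amplifiability and cleanliness, while tonsil is a poor match for the blood γδ repertoire.

So I would not call these expansions clonal, and I think your colleague's explanation is the likeliest one. I would run blood from age-matched healthy donors, expecting a dominant peak at the same size as in most patients. To establish clonality, I would sequence the much more diverse Vδ2 junctions, or paired γ and δ chains from single cells, and compare clonotype frequencies with those donors. Sequencing γ alone could still mislead because of the shared canonical junction. For now, I would report a length-restricted Vγ9–JγP profile compatible with the normal repertoire.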